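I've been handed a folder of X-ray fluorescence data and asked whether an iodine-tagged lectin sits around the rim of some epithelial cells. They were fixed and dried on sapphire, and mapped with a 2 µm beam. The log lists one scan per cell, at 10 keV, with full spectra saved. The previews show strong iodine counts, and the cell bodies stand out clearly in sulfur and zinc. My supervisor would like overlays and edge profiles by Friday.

I'll fit the spectra and lay iodine directly over sulfur and zinc from the same pixels. I would worry if a separate 5 keV outline scan had preceded the label map, since that can shrink dried cells and make rim label look internal, even after fiducial alignment. Labs differ on that effect, and I'd check it with before-and-after photographs. Here, though, each cell had a single 10 keV pass, so label and outline were captured together and nothing could change between them. I can draw the profiles and read them as usual.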